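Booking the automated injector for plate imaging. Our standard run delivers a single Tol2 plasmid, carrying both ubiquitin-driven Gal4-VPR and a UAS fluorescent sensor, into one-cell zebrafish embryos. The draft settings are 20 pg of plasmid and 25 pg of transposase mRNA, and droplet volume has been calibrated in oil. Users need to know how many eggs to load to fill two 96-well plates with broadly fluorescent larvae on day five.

Rebuild the plasmid with QF-VPR and a QUAS sensor before booking a full run. Ubiquitous Gal4-VPR delivered through Tol2 can be expected to kill nearly every embryo at this dose, however precise the injector. QF-VPR shares its activation domain but is much better tolerated, which implicates Gal4's DNA-binding domain.

1. Pilot 1, 3, 7.5 and 15 pg with transposase, using about 100 embryos per condition across three clutches. QF-VPR is also harmful at high doses, and thresholds need measuring on your equipment.
2. Add transposase alone and a frameshifted driver with transposase. If both groups stay healthy, neither the machine nor the DNA explains any losses.
3. Count normal, deformed and dead larvae through day five, and check sensor brightness. Early fluorescence does not predict survival.
4. Divide 192 by the fraction of injected eggs that become healthy, broadly fluorescent larvae, then add a margin for poor clutches.
5. If that fraction approaches zero, change the dose or promoter. Loading more eggs would probably just collect rare larvae that barely express the driver.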